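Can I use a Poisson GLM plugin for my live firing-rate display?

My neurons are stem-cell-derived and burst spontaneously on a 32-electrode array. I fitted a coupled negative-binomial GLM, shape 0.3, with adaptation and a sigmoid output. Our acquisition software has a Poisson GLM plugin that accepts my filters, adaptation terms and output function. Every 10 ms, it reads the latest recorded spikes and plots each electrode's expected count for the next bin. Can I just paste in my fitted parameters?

Your plugin takes its spike history from the real electrodes and plots only an expected count. Nothing is sampled and fed back, so yes, paste them in. Given the same history, parameters and output function, the predicted mean is identical whichever count distribution the plugin is named after.

The swap causes trouble when a model runs on spikes it generates itself. There, the extra zeros from a negative binomial seem to help a saturated burst collapse, so Poisson draws with the same weights can keep bursts going too long. In your display, the living culture ends each burst, and the prediction follows the incoming spikes down.

Set it up in the normal way. Match the 10 ms bins, channel order and filter lags, and check whether the plugin expects counts per bin or spikes per second. Turn off any automatic refitting. Then replay a saved recording through both the plugin and your fitting code, starting from the same adaptation state. The predicted means should agree to numerical precision, and once they do, you can use it live without adding any noise.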